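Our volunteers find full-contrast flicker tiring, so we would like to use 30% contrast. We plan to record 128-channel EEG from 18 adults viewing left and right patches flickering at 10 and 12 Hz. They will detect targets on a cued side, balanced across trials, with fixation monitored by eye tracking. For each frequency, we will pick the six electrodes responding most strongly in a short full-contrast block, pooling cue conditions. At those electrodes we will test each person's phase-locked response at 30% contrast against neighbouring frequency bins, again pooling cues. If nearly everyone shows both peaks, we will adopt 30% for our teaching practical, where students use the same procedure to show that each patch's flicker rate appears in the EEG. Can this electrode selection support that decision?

Choosing the best six of 128 electrodes would inflate the result if the same data were then tested, since favourable noise would be selected along with signal. Here the choice comes from a separate full-contrast block, so its chance fluctuations do not carry into the 30% test.

The selection could instead miss a real response if the scalp distribution moved with contrast. The patches keep their positions and frequencies, however, so they should drive largely the same cortex, and six electrodes allow for modest shifts in a field already blurred by the skull. Choosing separately for each frequency accommodates the different distributions for left and right patches. Any remaining mismatch would make 30% look worse, and would be a fair reflection of what students would encounter.

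Something other than the flicker might also produce a peak, since both rates lie in the alpha band. Spontaneous alpha drifts in phase and frequency, so it shrinks with phase-locked averaging and spreads into the neighbouring bins used for comparison. A driven response survives averaging and stays at the exact stimulus rate. An unusually sharp alpha peak might mislead at one frequency in one person, but it would not plausibly produce narrow peaks at both 10 and 12 Hz in nearly all 18. Nor can one patch's harmonics imitate the other, since they begin at 20 and 24 Hz.

Attention will probably enlarge the response to the cued patch, but cues are balanced and pooled at both stages, so neither frequency is favoured. A pooled peak might owe much to the attended trials, which would matter for a claim about unattended stimuli. The claim here is only that each rate appears in the EEG. Eye tracking covers the possibility that volunteers obtain strong responses by looking directly at the patches.

That leaves whether success at individually chosen electrodes will transfer to the classroom. It would not guarantee success at fixed sites, but the students will use the same procedure, including the short full-contrast block. The pilot therefore measures the outcome on which the practical depends.

The electrode selection can support the decision. Run the study as planned, and adopt 30% contrast if nearly everyone shows both peaks.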